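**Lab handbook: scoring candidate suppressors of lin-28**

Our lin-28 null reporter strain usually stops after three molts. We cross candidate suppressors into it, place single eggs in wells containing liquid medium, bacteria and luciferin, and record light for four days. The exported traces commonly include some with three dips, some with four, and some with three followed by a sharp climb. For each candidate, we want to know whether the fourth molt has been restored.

1. Separate normal dips, clean stops, incomplete dips, climbs replacing dips and climbs after finished dips. A replacing climb can mean unshed pharyngeal cuticle, so calling it bursting could discard a real suppressor. Incomplete dips may also be faulty molts.

2. Number molts within each trace, because mutant stages stretch.

3. **Stop the run after the climbs and collect those very worms**, plus siblings with normal traces, labeled by well. Agar-grown worms may lack the defect.

4. **Check heads under Nomarski optics**, then vulvas. Cuticle attached through the mouth plug, sometimes tearing the pharynx, shows failed shedding. Tissue extruded through the vulva shows bursting. Retained late embryos argue against immediate death but may merely reflect starvation. Check every new genotype, because the anatomical evidence comes only from lin-28; lin-46.

5. Log completed molts, attempted molts and culture conditions. Three dips plus verified shedding failure count as partial suppression, since a fourth molt began.

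6. Retest true bursters on cdk-1 RNAi and empty vector. Their counts are minimums, and preventing vulva formation can expose further molts.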